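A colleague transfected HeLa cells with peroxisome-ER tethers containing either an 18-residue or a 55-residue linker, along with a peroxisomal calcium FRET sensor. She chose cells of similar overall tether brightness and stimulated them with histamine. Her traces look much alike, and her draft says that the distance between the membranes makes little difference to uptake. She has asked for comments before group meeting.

Matching overall brightness in ordinary cells is the customary comparison, but it cannot isolate distance. A linker can change how much tether reaches peroxisomes and whether they cluster around the nucleus. Native ACBD5 contacts can also support uptake and make a weak tether resemble a strong one.

I would repeat the experiment with both tethers and a non-bridging control, each under control and ACBD5 siRNA. Give siRNA 72 hours before imaging and plasmids 24 hours before. Verify knockdown by immunoblot, and detachment by faster peroxisome movement before stimulation.

Measure each cell's peroxisomal share of tether fluorescence and its peroxisome-to-nucleus distances, then compare cells with overlapping peroxisomal signal and similar positioning. Show baseline, peak and rise, with cytosolic recordings alongside, because a lower baseline can enlarge the rise. Test the tether-by-depletion interaction across independent transfections.

For now, the draft should say only that the constructs behave similarly with ACBD5 present. Any later claim about distance needs different gaps by electron microscopy, with comparable targeting, position, contact extent and cytosolic responses.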